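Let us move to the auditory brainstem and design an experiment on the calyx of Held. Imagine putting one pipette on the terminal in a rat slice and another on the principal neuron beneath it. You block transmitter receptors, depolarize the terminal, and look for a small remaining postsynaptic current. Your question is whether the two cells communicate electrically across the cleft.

You might be satisfied by a current that follows the step and grows with it. But at the vestibular calyx of young mice, such currents sometimes appear even when the presynaptic pipette has lost its seal. They probably result from the tens of nanoamperes leaving an open tip. Whether that happens in your slice is something to check, and there is no assurance that replacing potassium would help.

So look at the terminal's electrode first. Switch off leak subtraction and whole-cell cancellation, before and after every protocol. Give ten-millivolt steps in both directions from a potential where few channels are open. Do you have more than 100 megohms? Can you see the membrane's capacity transients? Now give a full voltage series. Unless you have blocked them, voltage-gated currents should bend the raw current–voltage curve.

Those criteria are borrowed from hair cells. You can also probe the artifact here by deliberately breaking the seal at the end and repeating your steps. For your claim about the cleft, keep only sweeps from a demonstrably sealed terminal.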